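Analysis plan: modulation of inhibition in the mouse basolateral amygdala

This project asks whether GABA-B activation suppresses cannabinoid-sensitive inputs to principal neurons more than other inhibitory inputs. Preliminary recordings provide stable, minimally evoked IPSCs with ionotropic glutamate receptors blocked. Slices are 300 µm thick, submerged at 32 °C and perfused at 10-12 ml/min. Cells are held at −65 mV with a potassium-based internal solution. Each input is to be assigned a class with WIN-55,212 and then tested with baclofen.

We will classify each input with a 2-minute pulse of 1 µM WIN and let it recover in plain solution before baclofen. A conventional exposure of 10 minutes or more would leave lingering suppression, while antagonist reversal would leave CB1 receptors occupied. A submaximal response is enough to assign a class.

Evidence for reversibility is sparse and comes from rat hippocampus, so pilot recordings must first confirm recovery in our tissue. Failing that, we will move WIN to the end or screen with depolarization-induced suppression of inhibition.

1. We will stimulate just above threshold every 10 seconds for a 5-minute baseline.
2. WIN will stop at 2 minutes even if amplitude is still falling, with flow and temperature unchanged. Inputs will count as sensitive when the mean over the dip, failures included, falls below the range of equally long baseline windows. We anticipate a variable drop of around 40%.
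3. Washout will last about 5 minutes, without a CB1 antagonist. Stable return to the baseline range is required for inclusion. Otherwise, we will extend the wash or exclude the recording.
4. We will apply 10 µM baclofen for 5 minutes and measure minutes 3-5. An outward holding current will indicate delivery.
5. Baclofen will be replaced with 5 µM CGP55845, with recovery arguing against rundown.
6. Insensitive inputs will finally receive 10 µM arecaidine but-2-ynyl ester tosylate. This M2 agonist roughly halves putative parvalbumin inputs in CA1, but that identification will be provisional in the amygdala.

The outcome is amplitude in baclofen divided by amplitude after WIN washout, compared between classes while accounting for cells from the same animal. Because functional recovery does not prove that all receptors are drug-free, separate controls will receive baclofen first. The WIN dip probably understates maximal CB1 inhibition and will serve only as a label.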